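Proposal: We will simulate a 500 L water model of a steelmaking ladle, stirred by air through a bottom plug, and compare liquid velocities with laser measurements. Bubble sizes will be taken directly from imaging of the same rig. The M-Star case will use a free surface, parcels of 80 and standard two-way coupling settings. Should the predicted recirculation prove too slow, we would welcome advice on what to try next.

Review: Many would adjust bubble diameter first, but yours will be measured, leaving little room for tuning. I would look at how the agents of stirring are aggregated. An aggregate that exerts less force than its constituents starves the flow of momentum, and tuning physical inputs only disguises the shortage.

Under M-Star's default square-root scaling, your 80 bubbles would push like nine. Pilot airlifts lose about half their circulation with parcels of 50, despite nearly unchanged kLa. I suspect a substantial loss in your plume too, which could be wrongly blamed on the drag law.

Please make your first step a check of the third-law coupling exponent, raising it from 0.5 to 1. This recovers individual-bubble velocities in pilot airlifts, but can be unstable at industrial scale. As your gas enters at one spot, watch for surface instability and local gas fractions above one. Then run one low-flow case with single bubbles. If parcel force is responsible, that run and its fully coupled counterpart should agree, and both should outpace the default.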